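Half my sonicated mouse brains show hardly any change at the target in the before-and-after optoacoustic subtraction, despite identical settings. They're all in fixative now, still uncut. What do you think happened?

My best bet is that the delivered dose varied, through trapped air in the gel or fur, skull angle and thickness, or a misplaced focus. But a flat subtraction doesn't prove nothing happened. Motion can obscure a change, and coagulation or vessel shutdown can lower the signal while bleeding or residual heat raises it.

The brains can settle this, so keep them all. Photograph them intact, then section responders and nonresponders alike, blinded, through the target and a millimetre or two beyond. Use H&E for necrosis and bleeding, as TTC won't work after fixation. Similar lesions in both groups implicate the imaging, displaced lesions mean targeting, and absent lesions suggest delivery. Damage can be subtle if you collected them within minutes, though. If you were opening the barrier with microbubbles, stain for leaked IgG and suspect the injections or ageing bubbles too.

Before cutting, register the image pairs on vessels, normalise to the opposite hemisphere, and inspect signed differences at each wavelength. Any frames during sonication may show whether the target heated. If you were ablating, look for a rise that reverses with the sound still on, since coagulated brain scatters more light and the core can end up near baseline. That doesn't happen in every setup, so check it against your sections. Also sort the failures by day, order and age, which can expose gassy water or thicker skulls.

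Next time, depilate fully, use degassed water and centrifuged gel, and confirm the focus in each mouse by imaging a brief, low-power warming before treating.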